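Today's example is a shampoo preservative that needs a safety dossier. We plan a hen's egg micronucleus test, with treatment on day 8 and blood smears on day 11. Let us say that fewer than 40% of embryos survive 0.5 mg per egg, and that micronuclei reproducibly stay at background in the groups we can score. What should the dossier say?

It should not say negative yet. Dying embryos prove exposure, but toxic day-8 doses miss benzo[a]pyrene and sometimes potassium dichromate. A day later, eggs tolerate more and both compounds show up, though that finding still awaits replication.

Our rule of thumb is to retest whenever strong toxicity caps a negative below about 1 mg per egg. This preservative qualifies. Work upward again on day 9 to the highest dose leaving at least 40% alive, treat once that day, and read day-11 smears before writing the conclusion.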